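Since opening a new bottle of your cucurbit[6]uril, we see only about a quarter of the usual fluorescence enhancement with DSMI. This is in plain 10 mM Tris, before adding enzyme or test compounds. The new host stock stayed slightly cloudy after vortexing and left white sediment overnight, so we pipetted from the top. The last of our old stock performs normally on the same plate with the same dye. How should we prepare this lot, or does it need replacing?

You probably don't need to replace it. My best bet is that much of the CB6 is in the sediment, leaving your supernatant well below its nominal concentration. CB6 dissolves only to a few tens of micromolar at best in pure water, and lots differ in residual acid and salt, which can make one dissolve much more readily than another.

I would prepare it this way:

- Make a fresh, dilute stock, aiming for 10 to 20 µM (about 1 to 2 mg per 100 mL) in your assay buffer.
- Sonicate for 15 to 30 minutes, warm to about 50 °C with stirring, and leave it stirring overnight at room temperature.
- Centrifuge or filter, then titrate it into fixed DSMI alongside the old stock. Use the shift between the curves to assign its working concentration, since water and acid in the solid make weighing unreliable.

If you need a stronger stock, dilute HCl or NaCl will help it dissolve. Use as little as possible, check the final pH and match the addition in every well, because cations compete with DSMI for the host.

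The titration also gives you the diagnosis. If more of the new stock reaches the old plateau, you simply had too little dissolved host. If it remains weak, mix old and new stocks, keeping the final concentration of old host unchanged. A signal below that of the old stock alone points to a competitor or quencher, such as residual salt or solvent, or to a pH shift. In that case, check the pH first, since 10 mM Tris is easily overwhelmed, then try washing a portion of the solid with water and drying it.

Ask for a replacement if the dilute preparation still won't dissolve or the washed material still underperforms. Save your remaining old stock as the reference, and run a putrescine standard curve with the new one before returning to enzyme work.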